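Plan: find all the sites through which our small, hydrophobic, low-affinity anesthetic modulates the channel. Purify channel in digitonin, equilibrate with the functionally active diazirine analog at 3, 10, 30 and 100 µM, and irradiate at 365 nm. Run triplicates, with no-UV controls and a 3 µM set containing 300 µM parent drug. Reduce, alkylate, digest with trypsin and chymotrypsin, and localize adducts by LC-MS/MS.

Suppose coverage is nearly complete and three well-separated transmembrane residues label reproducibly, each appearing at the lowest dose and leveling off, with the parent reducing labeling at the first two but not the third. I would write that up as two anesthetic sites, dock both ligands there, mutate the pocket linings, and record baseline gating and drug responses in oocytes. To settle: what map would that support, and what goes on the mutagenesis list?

The aim is to find every site, so I worry most about discarding a real one. If the first two pockets both gave convincing mutant phenotypes, nothing later in this plan would reveal that a third had been wrongly dropped. That exclusion would rest entirely on one competition condition.

How much protection should 300 µM parent give? A hundredfold excess sounds ample, but what matters is each ligand's free concentration relative to its affinity at that pocket. The parent binds weakly, and digitonin micelles will absorb some of it. As a rough illustration, if its dissociation constant were 1 mM and the probe alone half filled the site, labeling would fall by only about 13 percent, which could disappear into measurement noise. Covalent capture also accumulates during irradiation while the competitor comes and goes. The third residue could therefore lie in a real anesthetic pocket and show no protection.

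Could it simply be a reactive residue facing the detergent? Random collisions should give labeling that keeps rising with dose, whereas this signal appears early and levels off like the other two. Limited probe solubility could mimic a plateau, but that would weaken the saturation evidence for all three. A pocket that binds only the analog remains possible, and recording the parent's effect on mutants addresses that directly.

Missing peptides concern me less given nearly complete coverage, although poorly reactive pockets could remain invisible. Digitonin might favor an unnatural conformation, and mutations might alter drug responses indirectly, but the oocyte recordings with baseline gating help assess both.

I would make one change and carry all three pockets into docking and mutagenesis, testing parent and analog on each. The map supports at least three candidate sites, two protected by the parent and one apparently saturable but unresolved for parent binding. I am fairly confident that reporting only two risks an incomplete map, though much less sure that the third contributes to modulation.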